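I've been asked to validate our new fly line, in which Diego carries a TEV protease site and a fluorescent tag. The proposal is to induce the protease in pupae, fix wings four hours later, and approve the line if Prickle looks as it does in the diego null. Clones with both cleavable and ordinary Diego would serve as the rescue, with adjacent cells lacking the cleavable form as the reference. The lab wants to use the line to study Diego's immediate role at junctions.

Matching the null is the wrong pass criterion. Cutting Dishevelled releases Prickle into the cytoplasm, conceivably by loosening a complex with many contacts, yet dishevelled null clones show no release. Within an hour Prickle is back on membranes, patchy and unpolarized. If Diego cleavage does anything comparable, I would miss it at four hours, or reject a good line for an early mismatch.

I also need to test the controls. Mitochondrial sequestration of tagged Dishevelled releases Prickle despite an untagged copy and affects distal neighbors. That need not carry over to a protease or to Diego. And although Diego stays at membranes when Dishevelled goes, that doesn't tell me what happens when Diego itself goes.

First I'll confirm that the uncut protein supports normal polarity in the null background. Then I'll express TEV directly from a heat-shock promoter for two hours at 38°C, since a longer shock is lethal, and verify cleavage and junctional clearance. I'll avoid GAL4, which leaves some cleavable Dishevelled at junctions for hours.

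I'll fix at the end of the shock and one hour later, staining Prickle, Dishevelled and Flamingo at both times. I need the second sample because Flamingo's polarity loss after Dishevelled removal only appears by then. Each run will include clones carrying both Diego forms, uninduced pupae, heated pupae without protease, and protease without a cleavable target.

For spread, I'll put a circle of constant size in the cytoplasm, clear of membranes, and step cell by cell from inside each clone outward on each side. Each position gets one average per wing.

If a partner shifts despite ordinary Diego, I won't call that genotype a rescue. If neighbors shift, I'll use unaffected cells farther out or separate pupae. I'll approve the line on normal function before induction and fast, specific cleavage afterward, and record any early difference from the null as a result to pursue.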